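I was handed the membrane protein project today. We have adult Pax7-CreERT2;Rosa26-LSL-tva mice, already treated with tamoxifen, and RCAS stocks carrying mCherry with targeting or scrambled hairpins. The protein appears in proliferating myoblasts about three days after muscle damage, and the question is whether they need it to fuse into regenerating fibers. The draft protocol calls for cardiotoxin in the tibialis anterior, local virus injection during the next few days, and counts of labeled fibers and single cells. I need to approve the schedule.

Does the injury spoil anything? It would if I were asking what keeps satellite cells quiescent, because damage activates them by itself. Then I would try three daily tail-vein doses of concentrated RCAS in uninjured mice, checking the labeling first because labs report mixed results.

But this question concerns myoblasts during repair. Injury supplies the very process I am studying, and dividing cells suit RCAS well. I'll keep the cardiotoxin and local injection, confirm labeling and knockdown as usual, and compare fusion against the scrambled group.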